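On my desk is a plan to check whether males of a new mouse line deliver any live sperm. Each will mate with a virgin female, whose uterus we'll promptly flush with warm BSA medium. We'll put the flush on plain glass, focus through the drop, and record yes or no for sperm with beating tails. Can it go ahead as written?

Leftovers from an earlier mating can't mislead us, as the females are virgins. I do notice that we're using a mount meant for cells from another source, which may not keep these ones free. Indeed, fresh ejaculated mouse sperm commonly stick to glass by their heads even in albumin, and in a speed assay that would make good swimmers look poor.

For that to hurt, though, the answer has to depend on how far cells travel. Mine depends only on whether tails beat, and tethered sperm go on beating in plain view. Many may stick, and each will still count as a yes. I'll approve the plan unchanged, with plain slides and scoring by eye.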